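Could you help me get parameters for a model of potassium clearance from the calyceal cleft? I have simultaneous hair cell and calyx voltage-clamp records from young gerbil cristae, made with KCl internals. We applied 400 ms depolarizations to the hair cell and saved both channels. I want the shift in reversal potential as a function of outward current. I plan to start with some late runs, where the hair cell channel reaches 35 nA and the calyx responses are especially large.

Records like these arise when K+ leaves an intact hair cell, but also when an unsealed pipette expels it onto the calyx. Your 35 nA runs could be either, so fitting them now risks modeling the electrode.

1. Screen every block's unsubtracted presynaptic record, giving this the most weight. Near −100 mV, voltage divided by current should exceed roughly 100 MΩ, whereas 10 MΩ suggests an open tip. Demand membrane capacity transients, nonlinear activation and tails. Amplitude alone cannot decide.

2. Inspect the calyx. Real responses from negative holding potentials develop gradually and fall abruptly before decaying. Suspect symmetric edges, or a time constant within about 10% of the calyx's own +10 mV relaxation.

3. Drop failed blocks. These cutoffs come from limited mouse recordings, and partial failures can be subtle, so compare early and late runs within each pair.

4. For survivors, correct voltages for series resistance. From end-of-step (ss) and immediate tail values, calculate G = (Iss − Itail)/(Vss − Vtail), then Erev = Vss − Iss/G.

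Accumulation should move Erev positive as outward current increases. Fit your model to that relationship.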